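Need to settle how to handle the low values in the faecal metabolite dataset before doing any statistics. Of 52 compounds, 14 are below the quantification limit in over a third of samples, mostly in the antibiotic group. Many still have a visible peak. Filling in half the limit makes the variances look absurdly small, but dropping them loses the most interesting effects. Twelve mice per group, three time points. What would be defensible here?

I'll keep all 14 compounds, use the measured values wherever there is a real peak, and treat only true non-detects as censored. A value below the quantification limit is imprecise but still informative, whereas half the limit invents a constant and shrinks the variance.

First I need to re-export the data without the cut-off and define a peak consistently, blind to group: correct retention time, signal-to-noise of at least 3, and clearly above the extraction blanks. I'll flag each result as quantified, detected or not detected. If extrapolating the calibration gives nonsense, normalised peak areas will do. Limits need scaling to each sample's mass, ideally dry mass, since antibiotics change faecal water content.

For the main analysis, I'll fit a left-censored model to log values, with group, time and their interaction, plus a random intercept for mouse (brms in R handles this). Cage needs including if the mice were co-housed. Compounds with no censoring can use the equivalent ordinary mixed model.

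Where a group is mostly non-detects at a time point, a fold change would rest largely on assumptions. There I'll report detection counts out of twelve, use Fisher's exact test, and give the effect as a bound at most. If the models prove unstable, my fallback is a rank test at each time point, with everything below a common detection limit tied lowest. Any p-values get Benjamini-Hochberg correction across the compounds and planned contrasts.

For PCA or heatmaps, which need a complete matrix, I can use a left-censored imputation such as QRILC. Nearest-neighbour and random forest imputation would pull these values too high.

As a sensitivity check, I'll rerun with everything below the quantification limit censored, and call any finding that changes tentative. Plots will show individual mice, both limits and open symbols for the low values. These rules go into the analysis plan before I run any comparisons.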